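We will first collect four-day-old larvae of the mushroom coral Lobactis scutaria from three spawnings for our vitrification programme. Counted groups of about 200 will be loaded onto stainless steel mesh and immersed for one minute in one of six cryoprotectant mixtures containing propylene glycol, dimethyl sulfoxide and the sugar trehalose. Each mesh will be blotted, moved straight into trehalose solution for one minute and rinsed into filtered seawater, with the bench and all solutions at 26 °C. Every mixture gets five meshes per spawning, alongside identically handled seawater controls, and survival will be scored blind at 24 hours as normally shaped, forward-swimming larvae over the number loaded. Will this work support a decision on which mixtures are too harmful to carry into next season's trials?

A mixture should be dropped if larvae cannot tolerate going into it and coming out again, even without freezing. Does this test measure that fairly?

I wonder first about blotting, which always leaves some liquid behind. The retained film prolongs exposure, but the mesh goes straight into trehalose, so this adds seconds to a minute, and real vitrification involves the same transfer. Seawater carried in on the mesh works the other way, but a wet film dilutes an immersion bath only slightly. Neither should turn a tolerable mixture into a lethal one.

Is the trehalose step harmless? It barely enters cells, so it draws water out and limits swelling while propylene glycol and dimethyl sulfoxide leave. Some osmotic injury may remain, and the assay cannot separate this from chemical toxicity. Does that matter? The larvae must survive unloading next season too, so both injuries belong in the score. The temperature of 26 °C is normal for this coral and is shared by every treatment.

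Could lost or temporarily stunned larvae mislead the count? Dead coral larvae disintegrate quickly, which would inflate survival if only those recovered were counted. Here the denominator is the number loaded, and the seawater controls show losses from mesh and blotting. A day allows recovery from brief ciliary arrest, while requiring normal shape and forward swimming excludes twitching fragments. Some survivors may fail later, but that would only let a doubtful mixture advance to further testing.

Is there enough replication? Larvae on one mesh share their handling, so I count fifteen meshes across three spawnings for each mixture. If meshes varied by fifteen percentage points, each spawning's mean would have a standard error near seven points. That resolves gross harm, and testing every mixture in every spawning shows whether it recurs.

Yes, I am confident that this work will support a decision on which mixtures are too harmful under this exposure protocol. Go ahead as planned.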